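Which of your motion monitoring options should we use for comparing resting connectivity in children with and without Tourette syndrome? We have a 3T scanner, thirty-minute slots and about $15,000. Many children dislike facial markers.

I'd use markerless, real-time monitoring from the images themselves, such as FIRMM. Nothing touches the face, and it shows how much usable data you have while the child is still in the scanner. Get a quote and confirm that your scanner can stream images to it. If that fails, use any motion display your console offers, or run a quick realignment between runs.

Markerless camera tracking is better if you need fast movements measured or corrected prospectively, but will probably exceed $15,000 unless you can borrow a system. Marker-based tracking is a poor fit for these children.

Spend the remainder on mock scanner practice, good padding and an MR-compatible camera, since facial tics can occur with little head displacement. Allow about seven minutes for settling, six for the structural scan and field maps, and three or four four-minute resting runs. Aim for at least ten minutes below 0.2 mm framewise displacement, filtering out respiratory effects if you use multiband. Keep the stopping rule identical across groups, and budget for some repeat visits.

Give everyone the same instructions, and don't ask children to suppress tics, because suppression itself changes brain activity. Monitoring won't remove the group difference in movement, so still censor, covary motion and check whether the excluded children had more severe tics. Occasional tics and steady fidgeting can give the same mean displacement, so also compare the traces' spikiness, spectrum and autocorrelation (the last two are noisy in short scans). Report results with and without a few principal components of these features as covariates, since adjustment may also remove real tic-related effects.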